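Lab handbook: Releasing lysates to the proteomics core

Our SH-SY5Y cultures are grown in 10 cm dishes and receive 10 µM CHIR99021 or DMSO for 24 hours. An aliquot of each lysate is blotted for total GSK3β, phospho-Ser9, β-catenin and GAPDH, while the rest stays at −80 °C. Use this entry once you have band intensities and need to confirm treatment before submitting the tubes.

1. Calculate (target/GAPDH) in treated cells divided by (target/GAPDH) in DMSO for every target, because each can change independently.
2. Accept reduced total GSK3β. This treatment can lower the protein as well as its activity, so requiring a match wastes good lysates.
3. Release batches with comparable GAPDH and β-catenin above a pilot-derived cutoff exceeding DMSO variation, because GSK3 inhibition stabilizes β-catenin.
4. Log phospho-Ser9/total with both components, but never score it. A shrinking denominator raises the ratio without adding phosphorylated protein.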